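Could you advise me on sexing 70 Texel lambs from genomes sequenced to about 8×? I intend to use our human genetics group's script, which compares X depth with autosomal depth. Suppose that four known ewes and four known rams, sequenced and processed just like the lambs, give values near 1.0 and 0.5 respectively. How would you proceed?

The standard rule calls XX above 0.80 and XY below 0.60, and it can miss ewes when a pipeline depresses relative X coverage. That happens in modern sheep aligned to Oar_v4.0 with BWA-MEM at mapping quality 20, where females centre near 0.75. Your controls, as supposed, match theory after identical processing, so your pipeline has no such shift.

Divide each lamb's X reads per base by its autosomal average. Call XX if the 95% interval lies above 0.80, XY if it lies below 0.60, and neither otherwise. Keep the conventional cutoffs.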